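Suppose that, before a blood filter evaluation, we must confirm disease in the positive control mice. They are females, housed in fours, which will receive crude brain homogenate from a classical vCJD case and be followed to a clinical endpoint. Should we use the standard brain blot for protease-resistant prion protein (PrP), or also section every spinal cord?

Sampling before PrP has accumulated is the obvious worry, but these mice will be followed until they are ill.

A subtler question is whether one test can count every case. A test that recognises a single form of a disease undercounts when other forms are present. This happens after intravenous vCJD blood products, when some mice have deposits only in the cord, and others fall ill with no detectable abnormal PrP.

For that to matter here, the inoculum would have to yield cases that brain testing misses. These controls receive crude homogenate of classical brain, the very material for which standard brain testing suffices.

Take the first option. Run proteinase K western blots on frozen brain, with the usual positive and negative lanes, and score the controls from those.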